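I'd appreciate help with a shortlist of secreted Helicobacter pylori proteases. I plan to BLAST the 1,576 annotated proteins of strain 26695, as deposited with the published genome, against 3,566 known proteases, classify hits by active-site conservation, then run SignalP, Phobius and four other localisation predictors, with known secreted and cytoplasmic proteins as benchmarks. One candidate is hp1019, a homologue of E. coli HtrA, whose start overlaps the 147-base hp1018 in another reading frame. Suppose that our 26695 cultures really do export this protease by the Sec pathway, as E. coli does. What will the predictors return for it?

The predictors will see only the deposited sequence, and Sec export depends on a signal peptide at the true N-terminus. So the first thing I would ask is whether the annotated hp1019 includes the real beginning of the protein.

The neighbouring gene makes me doubt it. At 147 bases, hp1018 encodes only about 48 residues, which is about right for a signal peptide plus the start of a mature HtrA. A tiny upstream frame overlapping a larger gene in another frame is just what a single-base sequencing error produces when it splits one gene in two. Overlapping bacterial genes are common, and a real frameshift is also possible, but your cultures export this protease through Sec, so they must make it with a signal peptide. The simplest explanation is that hp1018 and hp1019 form one continuous gene in your cells, with the signal assigned to hp1018 in the database.

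Your checks would miss this. The catalytic domain lies downstream, so BLAST and active-site conservation will look convincing, and correctly annotated benchmark proteins will behave properly. Agreement among the predictors offers little protection, because they all receive the same truncated input.

I therefore expect SignalP and Phobius to return no signal peptide for hp1019, and other tools that rely on the N-terminus to call it non-secreted or cytoplasmic. A tool using homology or composition might still suggest periplasmic or non-classical export. Meanwhile, hp1018 may score as having a signal peptide, but it will already have failed your protease filter.

Keep hp1019 on the shortlist. Align the whole region with htrA from other H. pylori strains, Sanger-sequence across the junction in your own stock, and rerun the predictors on the corrected protein, which should show a cleavable Sec signal. Check the starts and upstream frames of your other signal-negative protease hits as well.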